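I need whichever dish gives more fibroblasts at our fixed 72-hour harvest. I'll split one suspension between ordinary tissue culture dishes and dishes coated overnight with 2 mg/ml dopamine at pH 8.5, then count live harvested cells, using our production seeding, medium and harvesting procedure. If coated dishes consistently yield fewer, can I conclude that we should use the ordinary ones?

Differences between cell batches won't mislead you, since both groups share a suspension. You are using one final total to judge an adhesive surface, and such totals blend how many cells settle with how quickly they multiply. Polydopamine can improve the first while slowing the second through contact, so an early lead becomes a deficit over 24–72 hours despite normal activity per cell. Reports are mixed and the cause is unknown, so anyone explaining such a deficit should check division before alleging toxicity.

Your decision, however, depends only on yield under production conditions. Slower division may well occur, but it would be a real part of that yield. Run your usual replicate counts, and if the coated dishes give fewer cells, choose the ordinary ones.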